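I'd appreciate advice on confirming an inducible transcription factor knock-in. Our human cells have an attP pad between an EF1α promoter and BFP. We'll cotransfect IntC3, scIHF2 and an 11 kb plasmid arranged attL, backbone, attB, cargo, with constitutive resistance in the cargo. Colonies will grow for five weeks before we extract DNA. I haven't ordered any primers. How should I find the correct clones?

Leftover plasmid is the familiar concern, but five weeks of growth should dilute it away. The harder matter is that you can't design junction primers without deciding where the circle opens, and yours can open in two places. Borrowing the answer from an enzyme's natural biology is risky after it has been engineered and moved to another host. If the guess is wrong, real insertions give empty lanes. For you, the tempting guess is attB, and it could cost you every good clone.

Given both sites, IntC3 usually pairs attP with attL and integrates the plasmid whole. We don't know the reason, and the evidence is slim enough that you should allow for exceptions.

Build your sequence file as EF1α, attP, backbone, intact attB, cargo, attL, BFP. There is no attR in it. Order an EF1α forward primer with a backbone reverse, and a forward primer at the cargo's far end with a BFP reverse. Make two more files, for attB entry and for a circle that has shed its backbone, and screen for their junctions in the same run. Subclone whatever is positive, sequence both ends, check the internal order by PCR, and establish copy number with a Southern fragment that reaches the genomic flank.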